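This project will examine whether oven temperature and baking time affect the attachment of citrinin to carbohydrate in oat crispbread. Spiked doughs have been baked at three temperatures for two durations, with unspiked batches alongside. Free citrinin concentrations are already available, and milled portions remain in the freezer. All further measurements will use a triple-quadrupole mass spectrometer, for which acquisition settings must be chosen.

Transitions will be developed from citrinin heated dry with starch at 140 °C for 60 minutes and then digested with α-amylase. Methyl glucoside is unsuitable because it can deplete citrinin without producing measurable conjugates.

We will optimize m/z 369.2 → 207.1 in positive mode. This precursor represents the glucose conjugate after loss of water and CO₂, whereas monitoring the scarce intact ester would risk false negatives. Crispbreads and blanks will be digested with α-amylase followed by amyloglucosidase. Comparisons will use conjugate signal, since citrinin loss includes degradation. Amounts will be reported as semiquantitative and identities as provisional.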